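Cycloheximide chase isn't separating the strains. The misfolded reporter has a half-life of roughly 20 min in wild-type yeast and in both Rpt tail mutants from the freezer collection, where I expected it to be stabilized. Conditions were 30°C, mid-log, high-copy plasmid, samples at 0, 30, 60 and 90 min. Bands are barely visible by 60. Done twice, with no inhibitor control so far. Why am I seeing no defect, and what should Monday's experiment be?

My best bet is that the proteasome isn't limiting the decay you see. Overexpressed misfolded proteins can go to the vacuole or disappear into the pellet, so Monday's job is to test proteasome dependence.

Chase all three strains after 30 minutes with 75 µM MG132 or DMSO. Unless they are pdr5Δ, start Sunday's cultures with proline as the nitrogen source and add 0.003% SDS three hours before the drug so it gets in. Sample at 0, 10, 20, 30, 45 and 60 minutes, since your current spacing could hide a modest defect. Stop directly in TCA, blot whole extracts and normalize to total protein. Probe for ubiquitin conjugates to confirm the inhibitor worked.

If conjugates accumulate but the reporter still disappears, move it to a CEN plasmid and test pep4Δ for vacuolar turnover. If TCA extraction alone removes the decay, you were probably spinning out aggregates.

If MG132 stabilizes it, the mutants are probably too mild at 30°C, as single tail mutations can be. Repeat after an hour at 37°C, with cim3-1 as a positive control. Sequence both alleles and restreak from the earliest stocks too, because collections harbor mix-ups and suppressors. If one is Rpt2 lacking only its last residue, that tail may still partly dock, so try deleting all three HbYX residues.

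If verified mutants still match wild type, try Ub-Pro-β-galactosidase, since your reporter may not need those tails.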